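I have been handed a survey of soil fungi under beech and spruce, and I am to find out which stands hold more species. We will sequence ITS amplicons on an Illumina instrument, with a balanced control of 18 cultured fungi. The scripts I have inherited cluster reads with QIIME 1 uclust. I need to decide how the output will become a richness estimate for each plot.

I should test the clustering on the control before tightening any abundance filter. In Illumina 16S mocks, uclust with ChimeraSlayer can leave several times too many OTUs despite gentle filtering, largely because of the pipeline. Filtering hard can then remove actual members. I don't know that ITS behaves likewise, but my control lets me find out.

I'll borrow a 16S starting recipe on trial: discard OTUs with at most two reads, then anything under 0.005% of the whole dataset. I'll match what remains to our 18 fungi, remembering that one fungus can carry several ITS variants. If the count is still several-fold high, I'll look for chimeras and contaminants and see whether UPARSE or an ITS-aware denoiser does better.

Eighteen balanced cultures can't represent scarce soil fungi. Once I've chosen the software, I'll compare looser and tighter filters on coded soil replicates, loosening if control fungi or believable recurring sequences disappear. Any beech–spruce difference must also withstand rarefying.

I'll order duplicate libraries for four soil cores and begin with the gentle filter.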